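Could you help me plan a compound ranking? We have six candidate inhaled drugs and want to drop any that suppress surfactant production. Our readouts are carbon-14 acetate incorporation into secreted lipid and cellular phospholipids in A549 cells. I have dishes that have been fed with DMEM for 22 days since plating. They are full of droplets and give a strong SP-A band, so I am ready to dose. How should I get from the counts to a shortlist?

Start fresh dishes and finish the assay on day 7. Secretion per unit protein is greatest around then, whereas phosphatidylglycerol synthesis dwindles to nearly zero by day 25. Droplets and SP-A can both be plentiful in cultures that are metabolically failing. In your present dishes, a harmful drug could look harmless because little synthesis remains to inhibit, and lipid leaking from dying cells could conceal reduced secretion.

1. Put about 200,000 cells into each 90 mm dish in low-glucose DMEM with 10% serum, and feed every two to four days.
2. The evidence for the exact peak is limited. If your density or medium differs, first harvest untreated dishes on days 4, 7 and 10. Heavier seeding will probably hasten the decline.
3. On day 5, add drug or vehicle in serum-free medium containing 0.5 µCi/mL carbon-14 acetate. Collect medium and cells 48 hours later. If phosphatidylglycerol will decide the shortlist, dose and label another set on day 2 for collection on day 4.
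4. Stain matching unlabelled wells for every treatment with annexin V and propidium iodide.
5. Extract and count the medium lipids. Secretion equals lipid counts per millilitre times medium volume, divided by cell protein. Confirm that the pattern holds per cell.
6. Resolve the cellular lipids by thin-layer chromatography. Record counts per unit protein for each phospholipid, because phosphatidylcholine's percentage can increase even as total labelling drops.
7. Divide each result by its same-day vehicle value, repeat with independent platings, and rank the drugs at concentrations that preserve viability. Flag cytotoxic compounds separately.

Favour candidates that spare both secretion and phospholipid labelling. A two-day label reflects turnover as well as synthesis, so it will not identify a mechanism. If you confirm the shortlist in primary cells or at an air–liquid interface, establish the timing afresh there.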